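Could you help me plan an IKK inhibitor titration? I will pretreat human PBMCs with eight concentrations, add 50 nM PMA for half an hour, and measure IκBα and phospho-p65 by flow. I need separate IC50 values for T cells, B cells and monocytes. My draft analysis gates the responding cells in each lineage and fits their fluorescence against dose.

Fit the median of each entire lymphocyte gate. Even without ionomycin, PMA activates NF-κB in virtually every T and B cell, so selecting responders would discard the very cells your compound inhibits. For each marker, calculate the remaining response as (inhibitor plus PMA − vehicle) / (PMA alone − vehicle).

Monocytes give no robust PMA response under these conditions, leaving that denominator too small to use. Run their titration with 100 ng/mL ultrapure LPS instead. Donor evidence is limited, so confirm both assay windows before spending compound.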